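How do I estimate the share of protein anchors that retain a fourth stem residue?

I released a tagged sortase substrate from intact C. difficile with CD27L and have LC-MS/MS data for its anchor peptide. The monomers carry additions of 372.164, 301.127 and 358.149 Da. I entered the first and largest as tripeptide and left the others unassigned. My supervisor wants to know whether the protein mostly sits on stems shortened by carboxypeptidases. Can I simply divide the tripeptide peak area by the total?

Check the assignments first, because your conclusion could reverse. Although CD27L is called an amidase, anchors freed from whole cells can be missing L-Ala at position 1. Your 372.164 species most likely spans positions 2–4 and still has its terminal D-Ala. It has exactly the formula of the tripeptide you entered. On that reading, 358.149 is positions 2–4 ending in Gly, and only 301.127, positions 2–3, lacks a fourth residue.

Your alanine-free masses already point toward trimming, but the precedent is limited, so open the 372.164 spectra. Look for loss of 129.043 with alanine retained, y ions carrying 243.122, and loss of 89.048. A true tripeptide should lose 71.037 and 200.080 instead. Require several concordant peaks that the protein portion cannot account for. If both patterns appear, you may have coeluting isomers and cannot assign the entire area to either.

If trimming holds, calculate the share retaining position 4 as (area of 372.164 + area of 358.149) divided by the sum of all three areas. Report it as an approximate share of monomer signal, since ionization efficiencies can differ.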